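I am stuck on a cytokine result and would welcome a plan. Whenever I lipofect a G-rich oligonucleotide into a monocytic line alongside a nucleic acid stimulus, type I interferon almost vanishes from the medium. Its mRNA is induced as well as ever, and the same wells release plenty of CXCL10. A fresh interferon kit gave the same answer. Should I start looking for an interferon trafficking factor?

First find out whether the cells are still making protein. Transfected G-rich DNA can shut down most translation in monocytes while CXCL10 escapes, so a general failure can look interferon-specific.

1. Set up untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control with its terminal guanines changed to thymines. Measure viability. Try several batches, as some also lower interferon mRNA and CXCL10.
2. Put most of your effort into polysome profiling. Roughly eight hours after transfection, add 100 µg/ml cycloheximide, layer cytosolic lysate over 10–50% sucrose, centrifuge, and trace absorbance at 254 nm. Depleted polysomes indicate global shutdown.
3. Take about four fractions, spiking each with the same amount of foreign RNA before extraction and RT-qPCR. For each gene, divide every fraction's 2^(Ct_spike − Ct_target) by the total over all fractions. Escape appears as CXCL10 moving toward heavy fractions while IFNB1 moves toward light ones.
4. If you cannot run gradients, give 1 µg/ml puromycin for ten minutes at around six hours. Compare a puromycin immunoblot with total protein staining, remembering that this cannot resolve individual transcripts.
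5. Look for retained interferon in lysates, using brefeldin A as the positive control. Complex the two nucleic acids separately to check delivery. Add cycloheximide at several times during stimulation. If both cytokines decline similarly, earlier CXCL10 production is an unlikely explanation.

Do not dismiss shutdown because eIF2α and S6 phosphorylation look unchanged. Follow endogenous transcripts, since plasmid reporters with CXCL10 untranslated regions may miss the escape. In any rescue, measure both mRNA and puromycin incorporation, because caspase inhibition can restore IFN-β by raising its mRNA while translation stays impaired.

The direct evidence comes from THP-1 cells, and the sensor, escape mechanism and causal relationship to cell death are unknown. If your cells translate normally, go on to trafficking, protein stability and assay interference.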